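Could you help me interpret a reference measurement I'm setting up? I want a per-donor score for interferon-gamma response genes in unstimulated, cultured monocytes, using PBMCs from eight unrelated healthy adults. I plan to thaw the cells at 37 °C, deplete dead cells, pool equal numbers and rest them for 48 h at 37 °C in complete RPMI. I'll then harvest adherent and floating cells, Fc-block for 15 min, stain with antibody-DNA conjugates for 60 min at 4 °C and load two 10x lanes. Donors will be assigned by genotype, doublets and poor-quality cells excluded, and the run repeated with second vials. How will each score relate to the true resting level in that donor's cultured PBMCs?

The step I'd look at hardest is the 48 hours after pooling. You want each donor's monocytes as they would be among their own PBMCs, but you will measure them among cells from seven unrelated people. That is a mixed lymphocyte reaction. Roughly 1 to 10 percent of T cells recognise a given mismatched donor, and here each meets seven. Alloreactive memory T cells, with some help from NK cells, can release interferon-gamma within a day, well before proliferation is obvious. Monocytes respond to small amounts within hours, so GBP1, CXCL9, CXCL10, IRF1 and STAT1 could rise well beyond normal resting differences.

It is tempting to think that a shared medium gives everyone the same offset, preserving the ranking. However, donors differ in responsiveness, so the score would mix baseline expression with response to a stimulus. Genotype assignment and doublet removal cannot undo that, and second vials will recreate the same reaction, making it look reassuringly reproducible.

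Harvesting and staining could also disturb expression, but an hour at 4 °C allows little transcription and is a minor concern.

I would expect the scores to overestimate the true resting levels, probably substantially and in all eight donors, with an unreliable ranking and no simple correction. Rest each donor separately at the same density, harvest onto ice, and pool only just before cold staining and loading. That keeps the benefits of multiplexing. If you want to measure the distortion, include a hashtagged aliquot that was pooled for the full 48 hours.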